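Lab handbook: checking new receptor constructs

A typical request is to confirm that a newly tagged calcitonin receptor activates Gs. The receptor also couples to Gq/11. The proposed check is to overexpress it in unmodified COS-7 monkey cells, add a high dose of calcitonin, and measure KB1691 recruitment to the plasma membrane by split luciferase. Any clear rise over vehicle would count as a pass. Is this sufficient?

The check needs another control. KB1691 can also report Gq/11-dependent signals in receptor-overexpressing HEK293 cells, so a false pass is a risk in COS-7.

1. Pretreat with 1 µM YM-254890 for 30 minutes at 37 °C, and keep it present while reading, to block Gq/11.
2. Run 0.1% DMSO alongside for each construct, because the extra signal varies between receptors.
3. Confirm that a known Gq/11 response is blocked, since failed inhibition would give false reassurance.
4. Compare whole traces, reporting both if they differ, and pass the construct only if a response survives the inhibitor.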